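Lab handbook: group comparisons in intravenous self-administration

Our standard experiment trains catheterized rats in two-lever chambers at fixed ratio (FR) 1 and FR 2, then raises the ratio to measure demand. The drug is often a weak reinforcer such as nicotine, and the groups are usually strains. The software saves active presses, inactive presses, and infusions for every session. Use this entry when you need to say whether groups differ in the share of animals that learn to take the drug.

Keep rats that take substantial drug at FR 2 even if they show no lever preference. Dropping them can undercount acquisition, penalize the group that discriminates later, and restrict demand estimates to early learners. Fix these rules before starting.

1. Run saline controls for every group with the same cues and schedules. Rats can collect many drug-free infusions in long sessions, so a fixed cutoff may mislead.
2. Score rolling three-session windows from session three. Discrimination requires at least twice as many active as inactive presses. Intake must exceed the upper 95% confidence limit of saline infusions for those sessions, mean + t × SD/√n, with n controls and n − 1 degrees of freedom. Record the two separately, because the kind of failure decides what happens next.
3. Test patency after FR 2 and exclude failed catheters, since drug delivery in those rats is unknown.
4. Advance rats meeting both criteria and rats meeting intake alone. This step matters most. Indiscriminate pressing may supply enough cheap drug, with a preference emerging only as the price climbs.
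5. Count intake-only rats as late acquirers if they reach 2:1 during escalation over your preselected window, and include their demand data. Do not reapply the intake limit, because higher prices reduce consumption.
6. Label low-intake rats and those that never discriminate as non-acquirers. Further testing adds little for animals at saline levels.
7. Report acquisition after FR 1, after FR 2, and with late acquirers added. A shrinking gap may reflect delayed discrimination, although losing significance does not show equivalence. Use the early figures for questions about speed.
8. Apply both criteria to the controls, because some may pass without drug.

The evidence behind these rules is slim, and higher ratios coincide with more practice, exposure, and age. Check their influence by comparing demand with and without late acquirers, and intake in all rats and in acquirers alone.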